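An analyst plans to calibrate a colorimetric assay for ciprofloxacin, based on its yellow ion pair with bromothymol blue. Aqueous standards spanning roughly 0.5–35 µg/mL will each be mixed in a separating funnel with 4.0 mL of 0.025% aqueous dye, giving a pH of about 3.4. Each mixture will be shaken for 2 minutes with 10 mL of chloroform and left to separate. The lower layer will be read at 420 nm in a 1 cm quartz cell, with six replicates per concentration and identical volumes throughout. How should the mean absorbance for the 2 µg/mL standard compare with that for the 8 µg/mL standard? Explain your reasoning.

Let's start with what carries colour into the chloroform. At pH 3.4, ciprofloxacin's piperazine is protonated and bromothymol blue is mainly a monoanion, so they extract as a 1:1 pair. With volumes fixed, a constant extracted fraction cancels when we compare standards.

Would that fraction be constant? The 8 µg/mL standard uses more dye, so we should check the supply. We add 1 mg, about 1.6 µmol, while even 10 mL of that standard holds only about 0.24 µmol of drug. Dye stays in comfortable excess, and so little drug should barely shift the pH.

What wouldn't cancel is dye extracting by itself, because that adds to both readings. However, the charged dye crosses poorly without an organic counterion, so we expect a modest background. Taking a rough absorptivity of 20,000 per molar per centimetre and a 10 mL aliquot, we get signals near 0.12 and 0.48. A background of 0.02 would turn the fourfold ratio into about 3.6. It would have to rival the smaller signal to pull the ratio down to 2.5, and even then the standards would be easily distinguished. Because free dye is nearly equal in both funnels, a drug-free extraction lets us subtract it.

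So we expect the 2 µg/mL standard to give about one quarter of the mean absorbance of the 8 µg/mL standard when read against that reagent blank, as Beer's law predicts. Against pure chloroform, it would be somewhat more than a quarter.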